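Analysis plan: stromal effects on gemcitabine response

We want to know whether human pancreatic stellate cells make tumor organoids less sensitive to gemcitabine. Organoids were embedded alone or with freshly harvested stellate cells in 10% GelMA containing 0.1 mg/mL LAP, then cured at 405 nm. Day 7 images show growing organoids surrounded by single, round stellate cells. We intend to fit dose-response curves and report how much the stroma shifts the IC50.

Curve fitting will wait until live/dead staining confirms a living stroma. LAP and 405 nm light together can kill stellate cells at mild doses, probably through the radicals that set the gel. Organoids can grow regardless, so their health is no reassurance, and an unchanged IC50 could simply mean that their neighbors died.

If staining shows substantial death, we will rebuild the co-cultures. Just before harvest, stellate cells will receive 5 mM N-acetylcysteine (NAC), from a pH 7 stock, in medium for two hours at 37 °C. We will wash three times with PBS, detach and pellet them, combine them with organoids in GelMA and LAP, and cure promptly. Preloading supports the cells' antioxidant defenses, while washing removes free NAC that could hinder gelation. The organoids need no pretreatment.

Drug testing will proceed once a pilot with and without NAC confirms viable, interconnected stellate cells at day 7. Because protection is partial, we will report stromal viability beside each IC50. Dosing beyond the first week will require further viability checks, since longer protection is unestablished.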